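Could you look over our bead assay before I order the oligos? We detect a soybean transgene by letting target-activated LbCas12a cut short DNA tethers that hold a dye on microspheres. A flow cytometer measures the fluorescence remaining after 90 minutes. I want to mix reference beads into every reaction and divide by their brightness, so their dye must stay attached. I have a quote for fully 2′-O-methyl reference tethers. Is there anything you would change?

Make every nucleotide of the reference tether locked nucleic acid (LNA). Activated LbCas12a can cut fully 2′-O-methyl strands, and fully phosphorothioate ones too. The cleavage that brightens a quenched reporter would dim your reference beads in positive samples, making your ratio understate activity. Leave no DNA spacer, because partly LNA strands are still cut, just more slowly or at favored sites.

Findings vary among laboratories, and the limited evidence concerns short free oligonucleotides, so verify protection in your format.

1. Incubate 500 nM free labeled tether at 37 °C with 50 nM LbCas12a, 50 nM guide and 20 nM target. Run a DNA tether in parallel to prove that the enzyme works.
2. Take aliquots until well past 90 minutes, stopping each at 65 °C for 10 minutes.
3. Run a 20 percent polyacrylamide, 8 M urea gel. The LNA band should persist without fragments.
4. Challenge the coated beads with and without target. Use them for normalization only if reference brightness agrees within noise in both conditions while DNA beads dim strongly with target.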